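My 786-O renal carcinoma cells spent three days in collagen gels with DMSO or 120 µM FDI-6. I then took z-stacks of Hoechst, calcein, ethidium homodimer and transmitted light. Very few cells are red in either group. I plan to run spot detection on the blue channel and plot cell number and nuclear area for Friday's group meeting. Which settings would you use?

**Accepted answer:** That plot could show cells as lost when they are still in the gel, and make the nuclear damage look milder than it is. High-dose FDI-6 can leave something like half the cells with no Hoechst-visible nucleus, even when few turn red. Spot detection skips them and may count a broken nucleus several times.

Build your objects from calcein, with no nuclear seeds or roundness filter. Add the red cells, flag bodies visible only in transmitted light, and report inseparable clumps as colonies. Give each cell one row. Now segment Hoechst separately, keeping small fragments, and record whether each cell's nucleus is intact, fragmented or undetectable. Leave area missing for the last group.

For Friday, plot total cells, the fragmented fraction, and f = cells with undetectable nuclei / all cells, per gel. Show area next to f.

Your line may respond differently, so check blinded hand counts through full stacks and expect f near zero in DMSO. Before claiming that nuclei are gone, fix and stain for lamin.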